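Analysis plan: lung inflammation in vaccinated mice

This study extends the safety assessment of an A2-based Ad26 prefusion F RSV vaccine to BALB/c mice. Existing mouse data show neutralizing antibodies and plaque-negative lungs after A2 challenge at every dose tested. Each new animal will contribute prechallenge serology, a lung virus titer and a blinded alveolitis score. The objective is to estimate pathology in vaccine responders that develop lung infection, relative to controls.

The primary population will be seropositive, plaque-positive mice, obtained by combining threshold vaccine doses with a standard inoculum of RSV B Wash 18537. We will not escalate A2, which is unlikely to overcome matched protection and may increase background alveolitis. Mismatch alone is also insufficient, because stronger vaccination cross-protects. The cotton rat settings, 2×10⁵ to 6×10⁵ particles and 10⁵ pfu, are unverified in mice. A pilot will therefore confirm lung replication and use two- to threefold vaccine steps to locate roughly 75% seroconversion. Enrollment will equal the required infected responders divided by their pilot fraction, plus reserves.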